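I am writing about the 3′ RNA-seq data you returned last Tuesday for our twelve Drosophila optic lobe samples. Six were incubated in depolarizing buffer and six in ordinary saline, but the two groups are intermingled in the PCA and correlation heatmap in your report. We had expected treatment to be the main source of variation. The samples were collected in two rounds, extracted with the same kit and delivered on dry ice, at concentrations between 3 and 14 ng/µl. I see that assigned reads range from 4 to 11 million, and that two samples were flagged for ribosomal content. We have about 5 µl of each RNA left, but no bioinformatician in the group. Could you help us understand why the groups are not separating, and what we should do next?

The likeliest explanation is that differences between collection rounds or in RNA quality outweigh a modest treatment effect. Brief depolarization may change relatively few genes, so a successful experiment can still look intermingled in a PCA. Your read counts are generally adequate for 3′ sequencing.

Please keep the RNA at −80°C and send us each sample's treatment, collection round and extraction date, plus the incubation time and buffer recipes. We can then check the existing data:

- We would first see whether samples group by round, concentration or ribosomal content. If both rounds included both treatments, we can allow for round when testing treatment. If each round was a single treatment, the effects cannot be separated.
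- We would repeat the comparison without the two flagged samples, to see whether they obscure it.
- We would plot the activity genes Hr38, sr and CG14186. Consistent increases would show that stimulation worked, while individual reversed samples would suggest a label swap. If you used high potassium for an hour or less, small increases alongside mostly heat-shock genes would suggest early harvesting. Whole brains need about 90 minutes for a broader response, though optic lobes may differ.

If the activity genes rise clearly, you can probably proceed without more sequencing. If they are weak or flat, use 2 µl of each RNA for Hr38 and RpL32 RT-qPCR. The same result there would suggest early harvesting, weak stimulation or controls activated by dissection. In that case, pilot 60, 90 and 120 minutes by qPCR, including time-matched saline and freshly dissected tissue, before collecting again with both treatments in every round.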